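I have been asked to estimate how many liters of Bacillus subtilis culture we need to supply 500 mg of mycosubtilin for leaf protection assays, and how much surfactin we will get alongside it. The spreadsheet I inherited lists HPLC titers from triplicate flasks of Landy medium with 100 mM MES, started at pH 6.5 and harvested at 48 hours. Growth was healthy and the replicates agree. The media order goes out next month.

Before dividing mass by titer, I need a better titer. MES at 100 mM can suppress lipopeptide production, cutting mycosubtilin roughly sixfold, so I could badly overorder. The evidence is narrow, so I will check our strain at pH 6.5 against 100 mM MOPS alone (20.9 g/L free acid), accepting its slightly greater drift. I will measure pH, biomass and both products every 12 hours through at least 72, because surfactin can arrive late while mycosubtilin peaks and falls. Then I will calculate the volume from the best harvest, allowing for purification losses.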